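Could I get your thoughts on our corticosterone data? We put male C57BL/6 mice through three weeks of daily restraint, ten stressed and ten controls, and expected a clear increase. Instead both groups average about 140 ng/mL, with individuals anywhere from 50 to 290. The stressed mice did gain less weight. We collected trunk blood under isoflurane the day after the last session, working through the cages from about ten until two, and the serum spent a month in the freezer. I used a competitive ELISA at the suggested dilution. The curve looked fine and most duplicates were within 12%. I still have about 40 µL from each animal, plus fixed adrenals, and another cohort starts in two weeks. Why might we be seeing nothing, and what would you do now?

Most likely, the collection masked any difference. Undisturbed morning corticosterone is usually below about 50 ng/mL, so 140 suggests both groups were acutely stressed. Cage disturbance and isoflurane raise it within minutes, and sampling until two adds the circadian rise. There may also be little basal difference to find, since mice can habituate to restraint and recover by the next day. The reduced weight gain suggests your stressor worked, and the ELISA sounds fine.

Plot the values against collection time and order within each cage. A climb within cages points to disturbance, and one across the day to timing. Trim and weigh the adrenals, then measure cortical thickness blind on central sections, as enlargement would support chronic stress. Save the serum, since repeating the assay won't undo collection effects.

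For the next cohort, take tail-nick samples without anaesthesia, one to two hours after lights-on and within two minutes of touching the cage. Alternate groups, keep waiting cages outside the room, and ideally sample one mouse per cage each morning. On the first and last restraint days, sample at baseline, 30 minutes into restraint and an hour after release, taking about 15 µL each time within your approved limits. That separates basal elevation, habituation and slow recovery. Weigh fresh adrenals and thymus at the end.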